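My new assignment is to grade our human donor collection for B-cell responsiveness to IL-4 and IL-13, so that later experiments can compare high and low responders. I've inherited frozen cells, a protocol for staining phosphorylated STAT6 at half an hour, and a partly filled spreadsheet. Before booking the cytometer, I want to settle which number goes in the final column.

Finishing the spreadsheet is tempting, but "responsiveness" here means what the cells go on to do. Some people express plenty of IL-13Rα1-LOR1a, a shortened receptor that permits STAT6 phosphorylation while hindering the normal receptor's later effects. My inherited assay could flatter them. Surface receptor staining wouldn't help me, as it picks up both forms.

So the final column should hold CD23 induction. I'll negatively select B cells, set up wells with no cytokine or 20 ng/mL, and stain the next day for viability, CD19 and CD23. Each donor's grade is the stimulated percentage positive minus the unstimulated percentage. Freshly isolated cells won't do as my blank, because their CD23 is variable and soon drops.

First I should try a few doses and both 24 and 48 hours, to avoid saturation. A separate pSTAT6 aliquot stays in, to flag cells that signal without following through.

I shouldn't oversell this. Donor support is sparse and concerns IL-13, and IL-4 has another receptor that skips IL-13Rα1. I'll compare early and late readouts for each cytokine and rethaw the highest and lowest donors.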